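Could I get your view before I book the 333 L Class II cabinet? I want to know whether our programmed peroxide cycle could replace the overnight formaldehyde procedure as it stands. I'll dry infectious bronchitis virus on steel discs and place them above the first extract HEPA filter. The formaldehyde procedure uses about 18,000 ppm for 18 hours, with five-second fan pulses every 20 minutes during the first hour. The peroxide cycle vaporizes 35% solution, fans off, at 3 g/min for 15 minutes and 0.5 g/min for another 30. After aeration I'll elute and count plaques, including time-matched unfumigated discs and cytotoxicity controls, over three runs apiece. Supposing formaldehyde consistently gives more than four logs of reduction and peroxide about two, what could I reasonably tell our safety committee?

If my advice to the committee proved wrong despite clean controls, what would I have missed? I'd look first at airflow. Only formaldehyde gets fan pulses, and unfumigated discs can't show how much vapour crosses the HEPA filter. Peroxide readily adsorbs and condenses, so poor delivery could explain the whole two-log gap. But that would mislead me only if I were ranking the chemicals. You're comparing the procedures as they stand, and having the fans off is part of that peroxide programme.

Could residual formaldehyde keep killing virus in the eluate without harming the cells? After aeration and dilution, I'd expect little extra kill beside an 18-hour exposure. It also couldn't explain away the roughly 1% of infectivity surviving peroxide.

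I'd therefore tell the committee that the current peroxide cycle should not replace formaldehyde in this cabinet. Over three runs each, it reduced dried infectious bronchitis virus on steel above the first extract HEPA by about two logs, against more than four for the existing procedure. A revised cycle with fan circulation or a longer dwell might work, but would need its own validation.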